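Is a rat that never flinches numb? Touch is tested by pressing with filaments of increasing force, and a series made for paws may stop at 15 grams. A feeding rat's chin often needs more. So the animal feels perfectly well, yet scores nothing, because the range was borrowed from a more responsive target.

Now take some yeast.

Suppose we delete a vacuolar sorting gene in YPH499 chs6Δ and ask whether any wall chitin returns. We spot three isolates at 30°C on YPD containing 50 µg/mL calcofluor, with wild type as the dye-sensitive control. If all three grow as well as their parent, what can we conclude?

Notice that our control is a strong responder. It cannot tell us whether a weaker one would cross the threshold. The dye is our filament, and a mutant with a little extra chitin is the chin. We could easily dismiss a real suppressor, so we have excluded only strong restoration.

For the rat, you press harder. Here that misleads, because YPD with 100 µg/mL can inhibit trafficking mutants with no added chitin. Instead, use 50 µg/mL in synthetic complete agar buffered with 70 mM potassium phosphate, pH 7.0, to keep the dye dissolved. This reveals partial suppression, probably because cells make more chitin there. Check that the weak suppressor chs6Δ apl6Δ responds, then measure chitin in your mutant.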